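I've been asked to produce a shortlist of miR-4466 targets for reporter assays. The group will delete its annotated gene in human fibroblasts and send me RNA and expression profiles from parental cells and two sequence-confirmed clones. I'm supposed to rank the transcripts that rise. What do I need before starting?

My ranking assumes the microRNA is gone. But miR-4466, like miR-1275, matches transcribed ribosomal repeats largely missing from hg38, besides its chromosome 6 gene. They might supply nothing mature: deleting annotated miR-1275 erases its RT-qPCR signal in MCF-7. Labs' results conflict, so I need evidence from our fibroblasts.

I'll search the complete hs1 assembly for candidates, then assay mature miR-4466 in parents and clones, with a spike-in and target-free blank. If parents are clearly positive and clones match the blank, I'll rank targets. If much remains, I'll sequence small RNAs first.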